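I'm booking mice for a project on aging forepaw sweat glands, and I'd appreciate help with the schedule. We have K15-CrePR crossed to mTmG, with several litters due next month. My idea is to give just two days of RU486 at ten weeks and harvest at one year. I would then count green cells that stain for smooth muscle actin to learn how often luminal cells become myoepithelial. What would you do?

Dose those litters daily on postnatal days 5–9, using a piloted pup dose, then let them age to one year. K15 appears to lose luminal selectivity with maturity, so even two adult doses can mark long-lived myoepithelial cells that you would misread as converted luminal cells. At day 22, confirm in littermates that luminal labeling clearly exceeds vehicle levels and almost no green coil cells express smooth muscle actin. Judge the endpoint against that baseline and age-matched vehicle controls. Labs disagree on this age effect, so test it with a small adult-induced mTmG group.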